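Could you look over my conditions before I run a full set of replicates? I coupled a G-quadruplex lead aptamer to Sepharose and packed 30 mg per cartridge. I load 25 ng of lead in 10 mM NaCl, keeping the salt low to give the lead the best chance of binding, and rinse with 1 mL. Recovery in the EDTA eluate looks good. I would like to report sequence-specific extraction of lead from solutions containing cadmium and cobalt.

In dilute sodium chloride, immobilised DNA tends to retain divalent metals whatever its sequence, so good recovery cannot establish specificity. Switch to 5 mM MgCl₂ alone, pH 6.0, to suppress that background. Condition with it, load your mixed metals in 1 mL and wash with 5 mL, all at 4 °C, before eluting at room temperature. Treat a poly-T cartridge identically and measure all three metals in every fraction. Your claim holds if cadmium and cobalt mostly wash out while lead recovery is around 80% on the aptamer and only around 10% on poly-T.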